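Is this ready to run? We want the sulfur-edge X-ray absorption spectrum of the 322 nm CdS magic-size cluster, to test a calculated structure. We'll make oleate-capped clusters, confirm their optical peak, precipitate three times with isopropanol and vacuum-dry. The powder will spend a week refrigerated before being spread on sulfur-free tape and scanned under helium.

Not yet. You establish identity before several treatments, and treatments presumed harmless can create relatives of a compound that are then measured under its name. In fluorine-18 labelling, even a neutral salt used to collect the fluoride leaves amino acid esters liable to lose their handedness, probably because it flushes base off the cartridge.

Your washes and cold week could likewise supply other structures, and you might reject a correct calculation.

Purification can convert some oleate-capped clusters into quantum dots, so synthesise with phenylacetate. The cause is unexplained and laboratories disagree about the effect, so test an aliquot, watching for longer-wavelength absorption after each wash and after drying. Try an aprotic antisolvent too, since alcohols can favour the 311 nm isomer.

Drop the refrigerated week, because even dry 322 nm material can switch at 15 °C. Warming to 50 °C can reverse that. Choose drying, storage and scanning temperatures at which your aliquot keeps its peak, measure promptly, and verify the peak afterwards.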